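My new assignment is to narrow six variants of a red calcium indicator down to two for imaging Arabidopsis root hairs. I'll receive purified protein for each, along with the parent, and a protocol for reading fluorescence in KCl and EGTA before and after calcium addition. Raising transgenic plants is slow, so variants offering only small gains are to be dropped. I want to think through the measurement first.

Each range will come from dividing a bright, saturated reading by a dim, calcium-free one, so anything that lifts the dim reading shrinks the result. Magnesium does that to purified jGCaMP8f. At 2 mM it takes away around three quarters of the range, while the F366H and F366A mutants keep much more of theirs. Omitting it can hide most of a variant's lead.

The size of any such effect isn't established for my red family, but root cytosol contains magnesium, so I'll check before dropping anything. I'll split every protein, parent included, in EGTA buffer at the roots' cytosolic pH and growth temperature. One half gets about 1 mM free Mg²⁺, and the other gets KCl of equal ionic strength. I'll measure ranges in triplicate, holding pH constant through calcium saturation, and divide each variant's range by the parent's.

If any ratio moves beyond scatter, even without reordering the variants, I'll shortlist with magnesium. Otherwise the plain-buffer list stands. This tests range alone, so I'll make the final choice in root hairs, beside the parent and an established indicator.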